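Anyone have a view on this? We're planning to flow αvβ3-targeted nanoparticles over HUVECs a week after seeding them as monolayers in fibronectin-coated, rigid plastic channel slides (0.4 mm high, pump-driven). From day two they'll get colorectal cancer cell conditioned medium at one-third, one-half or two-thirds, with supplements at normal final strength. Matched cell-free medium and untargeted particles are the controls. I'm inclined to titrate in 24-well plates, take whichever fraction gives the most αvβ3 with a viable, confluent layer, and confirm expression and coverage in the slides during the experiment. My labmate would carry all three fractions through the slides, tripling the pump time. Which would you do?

A 24-well titration describes endothelial cells growing as a flat layer on stiff plastic, with ample medium above them. How much of that survives the move to the slides? The cells are still a monolayer on rigid plastic, directly exposed to the conditioned medium. There is no gel to soften the substrate or hold back growth factors, and a 0.4 mm channel is far too tall to confine them.

Could the small channel volume change the effective dose? In a stagnant channel, cells could exhaust nutrients and tumour-derived factors between feeds. These slides are pump-driven, however, so the medium can be renewed from a reservoir. Keeping supplements at normal final strength also means that the higher fractions do not simply dilute the endothelial growth support.

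Shear is the real difference. It can alter integrin expression and distribution, so the absolute amount of accessible αvβ3 may differ between wells and slides. But would it reverse the ranking of three concentrations of the same medium? That is possible, though nothing here makes it likely, and a swap between two similar fractions would cost little. The experiment needs an intact layer with enough target to test particle binding, which does not require the exact optimum.

What if the chosen fraction gives weak expression or patchy coverage under flow? Both are already being measured in the slides, so neither would be mistaken for a failure of the particles. Matched cell-free medium shows what conditioning adds under the same shear, and untargeted particles account for nonspecific sticking.

Tripling the pump time would therefore mostly buy a dose-response curve under flow, which is not the question you are asking. I would titrate in the plates, using the same fibronectin coating and week-long schedule, and take the best fraction into the slides with the confirmation you have planned.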